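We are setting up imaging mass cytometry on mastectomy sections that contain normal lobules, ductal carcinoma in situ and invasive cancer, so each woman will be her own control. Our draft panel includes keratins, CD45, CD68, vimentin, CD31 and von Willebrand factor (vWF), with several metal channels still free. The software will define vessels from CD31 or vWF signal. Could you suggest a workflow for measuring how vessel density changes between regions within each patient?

A quick run with that vessel definition could overstate the gain in cancer by leaving out much of the normal capillary bed. Most lobular capillaries can show CD36 without detectable CD31 or vWF. Invasive tumor vessels are mainly CD31-positive and CD36-negative, and in situ lesions have both kinds. Pairing cannot cancel a loss that differs between regions.

1. Give CD36 a free channel, which is the most important change. Keep CD31, since CD36 alone would miss tumor vessels, and add laminin.
2. Titrate CD31 on lobular capillaries, because strong signal in large vessels does not prove adequate sensitivity. Set thresholds against controls omitting the relevant antibodies.
3. Choose ablation regions by anatomy, as CD31 hotspots can bypass capillary beds. Outline intralobular, interlobular and tumor stroma separately.
4. Remove CD36-positive adipocytes by morphology, and use vimentin to help reject CD31-positive plasma cells.
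5. Validate CD36-only structures in a pilot. Look for laminin sheaths, continuity with CD31-positive vessels and single-file red cells, using adjacent histology where needed. Your CD68 channel can flag macrophages, although these rarely stain for CD36 in breast.
6. Merge pericytes, which also carry CD36, into their vessels, and count every profile with either marker once.
7. Calculate density as (CD36-only + CD31-only + double-positive vessels) / area, and compare regions within each woman. Report the three shares too, since phenotype can change while density stays level.
8. For each region, calculate m = CD36-only vessels / all vessels. CD31 alone would multiply the tumor-to-normal ratio by (1 − m in tumor) / (1 − m in normal). Repeat this across plausible thresholds.

Support for this pattern comes mainly from one laboratory, and results elsewhere are mixed. CD31 may often be low rather than absent, so use the pilot to learn how much your instrument misses before committing the remaining sections.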